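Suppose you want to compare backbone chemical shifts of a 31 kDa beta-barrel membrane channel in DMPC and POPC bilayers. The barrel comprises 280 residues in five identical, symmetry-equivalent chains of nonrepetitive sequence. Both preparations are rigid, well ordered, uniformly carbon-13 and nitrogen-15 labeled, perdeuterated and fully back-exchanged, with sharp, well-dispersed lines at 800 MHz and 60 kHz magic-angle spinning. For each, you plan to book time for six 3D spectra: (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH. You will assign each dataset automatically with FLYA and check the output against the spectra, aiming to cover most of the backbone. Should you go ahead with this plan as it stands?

We first need the number of distinct signals. Assigning 280 residues in the solid state would be demanding, but five symmetry-equivalent chains give one set of resonances, so we have 280 divided by five, or 56 residues. With a nonrepetitive sequence and sharp, dispersed lines, serious overlap in three dimensions is unlikely.

Next we check that the experiments connect. The six spectra form three pairs, linking each amide to the CA, CO and CB of its own residue and of the preceding one. That gives us three carbon shifts to match at most sequential steps, with CA and CB also indicating residue type. Prolines interrupt the walk and glycines lack CB, but such local gaps are compatible with covering most of the backbone.

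Could we be missing the membrane-embedded core? In a perdeuterated barrel, strongly hydrogen-bonded amides can retain deuterium and remain invisible, but both samples are fully back-exchanged. Motion could weaken cross-polarization, but both are rigid. The longer CB experiments will be the least sensitive, although deuteration and 60 kHz spinning provide the long coherence lifetimes they need, and all five chains contribute to each peak.

That leaves the comparison itself. A FLYA error could masquerade as a lipid-induced shift change, but the problem is small, the connectivities are redundant, and we are inspecting the output against the spectra. We might save time by transferring assignments between lipids, yet independent datasets protect us precisely where peaks move most. Deuterium isotope shifts cancel because the labeling is the same. DMPC and POPC differ in thickness and melting temperature, but those properties are part of the comparison, and the protein is well ordered in both.

We see little risk of falling short of the intended coverage, so we should book the time and go ahead as planned.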